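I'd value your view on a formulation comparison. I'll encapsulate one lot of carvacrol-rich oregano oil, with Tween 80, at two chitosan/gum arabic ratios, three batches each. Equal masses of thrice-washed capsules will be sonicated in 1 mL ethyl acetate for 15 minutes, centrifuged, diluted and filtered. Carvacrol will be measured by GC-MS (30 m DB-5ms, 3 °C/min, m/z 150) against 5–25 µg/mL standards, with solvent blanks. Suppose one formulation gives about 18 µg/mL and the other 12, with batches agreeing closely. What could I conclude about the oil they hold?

Ethyl acetate takes up the oil while leaving chitosan and gum arabic essentially undissolved, so the walls go out with the pellet and filter. Some Tween 80 may come through, but it is too involatile to travel down the column as a peak. To count as carvacrol, something must both elute at its retention time and give an ion at m/z 150.

Could anything in the oil do that? The main hydrocarbons, p-cymene and γ-terpinene, elute much earlier and are too light. Thymol is the real candidate, since it is an isomer with the same molecular ion, but on a 30 m DB-5ms at 3 °C/min it normally comes out as a separate peak, roughly twenty seconds ahead. It is also a minor component of a carvacrol-rich oil. And because both formulations contain the same lot, any slight overlap would raise both readings in about the same proportion. That couldn't produce 18 against 12.

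Both readings sit within your standards, the washes should have removed most loose surface oil, and the batches agree. So you can conclude that the first formulation holds about 1.5 times as much extractable carvacrol per mass of capsules and, with carvacrol as the marker, about 50% more oregano oil. For loading, multiply each concentration by the dilution factor and the 1 mL extract volume, then divide by capsule mass and the oil's carvacrol fraction.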